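Anyone selecting sugar-binding proteins displayed on phage would expect three or four rounds to be enough. Yet each round may enrich them only modestly, possibly because they bind weakly and their phages grow slowly. Rare binders can still be too scarce to find when the selection stops.

Mouse researchers likewise expect the implantation signal LIF to work on its normal day. In mutants with deficient uterine glands and a weak progesterone response, it fails then but succeeds a day later, once the uterus is ready. In both fields, a schedule suited to quicker cases disguises delay as inability.

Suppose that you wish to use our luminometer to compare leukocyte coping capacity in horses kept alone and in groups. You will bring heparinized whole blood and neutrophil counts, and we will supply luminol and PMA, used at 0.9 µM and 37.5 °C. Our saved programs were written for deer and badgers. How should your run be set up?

Those programs carry the pace of other animals, and anything slower will be cut short. Their final reading corresponds to the last selection round or the normal injection day, and your horses to the late arrivals. You would underestimate output and might call a slower group weaker. Unlike the mice, your samples need no later dose, only longer observation.

Ask us for a new program. Horse blood in this assay is brightest at approximately 50–60 minutes, while deer and badgers peak at 10–15. We don't know why, and equine data are sparse. Set one reading every 5 minutes for a minimum of 90 minutes, with tubes kept dark. Send a few pilot samples first, and we will prolong the program if their curves have not turned down.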